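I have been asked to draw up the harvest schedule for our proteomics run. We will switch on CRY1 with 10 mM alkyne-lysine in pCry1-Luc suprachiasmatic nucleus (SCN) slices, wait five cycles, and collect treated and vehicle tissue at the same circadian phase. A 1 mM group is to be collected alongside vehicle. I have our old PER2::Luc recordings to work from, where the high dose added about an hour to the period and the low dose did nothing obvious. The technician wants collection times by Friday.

First I need to add 0.7–1 h to each old period effect, before converting anything into a harvest time. PER2 binds CRY1, and our old mice carry it as a luciferase fusion. The new mice have native PER2, and their SCN can respond up to about twice as much at high doses. Matching baseline periods would not rule that out.

The accumulated delay is roughly the number of cycles times the lengthening. Copying the old value gives five hours at 10 mM, whereas I should expect 8.5–10. The 1 mM group could run 3.5–5 h late, so collecting it with vehicle would make time-of-day differences look like CRY1 targets. It needs its own slot. I will book these windows and set the final times from the live traces.

These are soft estimates. The evidence is thin, altered binding is untested, and the lines may differ in other ways. I will pilot both with one virus batch to refine the effects and their SD.

To confirm lengthening at two doses against vehicle with 80% power, I need about 19 × (SD/effect)² + 1 slices per group. Discounting the low-dose effect to 0.6 h and assuming an SD of 0.5 h gives 15. The proteomics will need its own power calculation.

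Rhythms may also damp harder in the new line, and I cannot assign a phase to a flat trace. I will prepare 25% extra at 10 mM, making 19, pilot 5 mM as a fallback, and report every exclusion.

Harvested slices cannot be washed out, so the pilot must also show that lengthening lasts several cycles, reverses on washout, and appears in calcium recordings from the same tissue. A constant reporter lag would move every peak equally and could not produce a growing delay.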